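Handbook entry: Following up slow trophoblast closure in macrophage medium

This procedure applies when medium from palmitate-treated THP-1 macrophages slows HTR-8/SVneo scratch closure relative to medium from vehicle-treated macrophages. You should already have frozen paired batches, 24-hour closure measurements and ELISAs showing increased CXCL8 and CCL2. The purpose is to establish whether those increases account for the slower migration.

1. Rank batches by 1 − vehicle/palmitate for each chemokine. This estimates the surplus fraction, although it is unvalidated and does not specify a dose.
2. Set up scratches at 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL antibody in both media. This step matters most. Migration seems to require some chemokine, so one saturating dose can leave cells slow even when the surplus was to blame.
3. Test each antibody and the pair, because the pair may need less of each.
4. Add isotypes matched for total IgG to both media to detect nonspecific effects, and include serum wells to show that the cells can move.
5. Score percentage closure as (palmitate with antibody − palmitate with isotype)/(vehicle with isotype − palmitate with isotype). Merely matching antibody-slowed vehicle wells does not demonstrate recovery.
6. Keep the lowest dose scoring near 1 that spares vehicle wells. Recheck it and adjacent doses on other batches, since weaker batches may need less.
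7. Add graded recombinant chemokines to vehicle medium, because the proposed bell-shaped response is still only an inference.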